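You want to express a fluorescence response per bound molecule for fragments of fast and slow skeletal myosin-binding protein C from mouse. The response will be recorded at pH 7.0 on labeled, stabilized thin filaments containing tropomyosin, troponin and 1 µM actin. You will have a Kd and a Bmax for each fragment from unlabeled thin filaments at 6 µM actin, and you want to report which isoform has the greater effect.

The main risk is that occupancy calculated from those constants may differ from occupancy in the cuvette. A twofold overestimate halves the apparent effect per molecule and, at low occupancy, roughly halves fitted cooperativity. If it affects only one isoform, it can look like a real difference between them.

An error of this size occurs with the human cardiac C0–C1 fragment when constants from concentrated, untreated actin are applied to dilute, labeled, stabilized actin. Its cause is unresolved. It is established on bare actin at pH 8.0, so skeletal isoforms on regulated filaments at pH 7.0 need a test of their own.

1. Repeat the cosedimentation using the fluorescence recipe. This is the essential step. Keep actin at 1 µM and match the label, stabilizer, regulatory proteins, temperature and buffer, including calcium.

2. Run both isoforms at concentrations covering the whole response curve. Even closely related fragments can differ in whether their constants transfer.

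3. Use a larger volume, such as 200 µl, to avoid faint pellets.

4. Quantify the bands against standards and subtract any fragment that sediments without filaments. Divide moles of bound fragment by moles of pelleted actin.

5. Check for bundles. N-terminal fragments of the cardiac protein can bundle actin at high binding ratios near physiological pH, so find out whether yours do too.

6. Plot fluorescence change against the measured ratio, and use this plot for the isoform comparison and any cooperativity fit.

7. Superimpose the binding predicted from 6 µM actin on the new measurements. Rework earlier per-molecule figures wherever the two disagree.

If binding falls short, do not expect a ligand-depletion correction to rescue the old fit, since ignoring depletion pushes the prediction the other way. Do not apply a blanket factor of two either. Any response plateau that you observe directly remains valid. Report the isoform comparison from measured occupancy, retaining the old constants only for an isoform and range that pass step 7.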